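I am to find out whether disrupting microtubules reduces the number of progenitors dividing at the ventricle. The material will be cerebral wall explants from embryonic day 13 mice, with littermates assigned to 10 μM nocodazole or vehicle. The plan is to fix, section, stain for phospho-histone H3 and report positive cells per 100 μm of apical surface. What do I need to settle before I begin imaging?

Above all, I must measure how long the apical surface is in each group. In slices of this tissue, this dose thins the wall and lengthens that surface about 1.2–1.3-fold dorsoventrally. An unchanged number of mitoses would then read about 20% lower per 100 μm. A counting window of fixed width would hide the cause, so my images have to reach from one anatomical landmark to another.

Results vary from lab to lab, and hemispheres may expand less than cut slices, so I need a value from the very samples I count. I will choose matched sections from treated and vehicle littermates and trace the apical surface between the same landmarks. Treated length divided by vehicle length gives my expansion factor.

If the treated surface is longer, a workable correction is to multiply the treated density by that factor. The vehicle density stays as it is. Suppose the factor is 1.25 and the treated density is 80% of vehicle. The corrected value would be 100%, and geometry alone could account for the difference.

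That calculation covers one axis. Any spreading perpendicular to my sections would also leave fewer cells within their thickness, and my trace would miss it. A small remaining deficit could therefore hide an unchanged or even larger number of mitoses, and I won't take it alone as evidence of impaired migration.

Then comes interpretation. In hemispheres, apical mitotic density falls by roughly a quarter after 30 minutes at this dose, so a factor of 1.2–1.3 closes much of the gap, though not all. Much of that fall probably comes from progenitors becoming shorter and wider without microtubules. Still, nuclei need microtubules to reach the surface, so fewer arrivals could be the main cause.

I will pick the landmarks before imaging and report length, raw density and corrected density together.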